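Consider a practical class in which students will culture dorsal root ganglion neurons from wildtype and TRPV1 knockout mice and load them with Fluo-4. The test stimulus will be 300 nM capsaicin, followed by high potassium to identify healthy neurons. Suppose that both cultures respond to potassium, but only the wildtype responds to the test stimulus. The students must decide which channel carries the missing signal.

A knockout can mislead when the stimulus also acts through a second channel. In unsensitized mouse sensory cultures, TRPV1 deletion nearly erases TRPA1's responses to the nitric oxide donor SNAP, which acute TRPV1 inhibition mostly preserves. Findings vary among laboratories and agonists, so stimuli that reach both channels need checking with an antagonist.

Capsaicin at this concentration, however, is selective for TRPV1, and its response contains no TRPA1 component to lose. The potassium response shows that the neurons are healthy. The students should assign the missing signal to TRPV1.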